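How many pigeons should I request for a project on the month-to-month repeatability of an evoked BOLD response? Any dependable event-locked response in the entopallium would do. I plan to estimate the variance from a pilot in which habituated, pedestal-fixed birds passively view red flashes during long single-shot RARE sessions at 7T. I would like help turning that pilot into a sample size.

Settle the viewing condition before estimating its variance. Pigeons used to the scanner can shut their eyes and seem to nap. The effect on amplitude is unsettled, but your pilot could end up mixing different states.

Record eye video with flashes alone, and keep that design if open eyes accompany consistent responses. If you see napping, get approval to withhold water overnight, free the lower jaw, and offer 0.2 ml for 1 s within every 2 s flash, followed by 28 s of darkness. Drinking leaves head motion and temporal signal-to-noise nearly unchanged in this preparation. Confirm that the eyes stay open, and don't budget for a gain in signal, which is unproven.

Take five 30-trial runs, using one to locate the entopallium and four to measure it. With sips, your endpoint must be called a light-plus-water response.

Repeat a month later and calculate s, the standard deviation of the within-bird differences. Estimating mean drift to within ±d at 95% confidence takes roughly (1.96s/d)² birds, plus a few for small samples. Base your request on s from the condition you will actually use.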